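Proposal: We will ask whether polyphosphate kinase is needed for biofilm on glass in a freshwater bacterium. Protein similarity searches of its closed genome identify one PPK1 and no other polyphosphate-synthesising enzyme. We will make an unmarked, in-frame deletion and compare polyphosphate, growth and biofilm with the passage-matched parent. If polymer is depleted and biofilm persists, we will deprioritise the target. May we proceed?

Review: Effects on downstream genes are the usual objection, but the in-frame design addresses them. The stopping rule does resemble a risky one, in which a single knockout speaks for every enzyme making a product. A surviving copy can sustain a trait while adding little to the pool. In Acinetobacter baumannii, PPK1B loss can deplete polyphosphate and leave biofilm, whereas PPK1A loss does the converse. That is unexplained and inconsistent between labs, so it needs checking in strains with multiple copies.

It requires a second enzyme, however, and your genome search supplies the relevant check: there is only one. Deleting it removes the whole target. Run the comparison as written, and if biofilm persists despite depletion, deprioritise the enzyme for biofilm under these conditions.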